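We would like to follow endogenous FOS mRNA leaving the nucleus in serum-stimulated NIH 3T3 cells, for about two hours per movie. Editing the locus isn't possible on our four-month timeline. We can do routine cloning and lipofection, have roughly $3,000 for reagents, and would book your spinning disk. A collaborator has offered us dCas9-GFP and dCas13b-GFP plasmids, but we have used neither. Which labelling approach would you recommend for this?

I'd pilot dCas13b-GFP, which binds RNA without the PAMmer that dCas9 needs. It may show transcription sites and bulk redistribution, but probably not single FOS transcripts exporting.

- Pool 6 to 8 guides matching your Cas13b orthologue, avoiding the AU-rich decay elements. Include a non-targeting control and choose dim cells.
- Starve overnight in 0.5% serum, stimulate with 15 to 20%, and image every 2 minutes at 37°C with CO2.
- Run smFISH at 0, 15, 30, 60 and 120 minutes, with and without guides, since binding could alter export or decay. Reserve about $1,000 for probes.

If there's no specific signal by week six, use the smFISH series for endogenous kinetics. For single-molecule movies, add a Fos reporter with 24 MS2 loops, retaining its promoter, introns and 3′ UTR.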